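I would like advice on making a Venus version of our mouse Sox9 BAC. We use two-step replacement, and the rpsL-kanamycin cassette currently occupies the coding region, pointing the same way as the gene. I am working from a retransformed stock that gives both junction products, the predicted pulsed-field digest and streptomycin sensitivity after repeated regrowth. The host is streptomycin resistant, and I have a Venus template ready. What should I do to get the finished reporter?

Go straight to the exchange with the clone you have. Cassette orientation becomes a problem when it prevents a stable intermediate from being recovered in E. coli, as can happen with a same-direction insertion at human transthyretin. Your stock has already been retransformed and keeps its structure and streptomycin sensitivity through regrowth. That is the test an intermediate has to pass, so building the reverse version would gain you nothing.

1. Amplify Venus with 50-base arms matching the DNA on either side of the cassette, arranged so that Venus reads in the direction of Sox9.
2. Restore the recombineering functions if the host lacks them, induce them, and electroporate the product. Include a control without DNA.
3. After recovery, select with streptomycin and the backbone antibiotic, leaving out kanamycin.
4. Check both new junctions by PCR, because mutations in rpsL can also produce resistant colonies.
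5. Retransform a positive BAC to remove any residual intermediate, and confirm kanamycin sensitivity.
6. Repeat the pulsed-field digest, and sequence Venus and both junctions before freezing the finished strain.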